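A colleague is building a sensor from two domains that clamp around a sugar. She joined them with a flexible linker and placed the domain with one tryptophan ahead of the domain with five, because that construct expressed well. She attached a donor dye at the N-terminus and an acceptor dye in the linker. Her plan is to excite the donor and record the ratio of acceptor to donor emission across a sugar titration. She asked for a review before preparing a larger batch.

Her plan is sound, and she should keep both dyes.

Domain order and a second label call for particular care when the signal comes from relieving tryptophan quenching. Such a sensor should start with one N-terminal dye followed by the domain richer in tryptophan, because quenching needs contact. A linker dye can then weaken the response, possibly by adding quenching that persists after binding.

She, however, is exciting a donor and reading an acceptor. This is a FRET sensor, whose signal depends on a change in the distance or orientation between two dyes. Removing one would remove the measurement, and tryptophan counts give her no reason to swap the domains.

She can proceed in the usual way. She should use donor-only and acceptor-only samples to correct for bleed-through and direct excitation, include a solvent control, and titrate the sugar to saturation. She can then fit the corrected ratio against concentration with a four-parameter logistic curve. If the ratio changes reproducibly and reaches a plateau, she can prepare the larger batch.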